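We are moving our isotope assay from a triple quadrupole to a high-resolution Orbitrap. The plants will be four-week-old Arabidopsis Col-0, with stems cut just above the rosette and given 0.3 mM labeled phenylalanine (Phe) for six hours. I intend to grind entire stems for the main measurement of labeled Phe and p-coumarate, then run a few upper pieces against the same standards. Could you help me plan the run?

Grinding entire stems would understate labeling at the base and overstate it higher up, on either instrument. With your feed, the lowest 2 cm holds these labeled compounds at some twenty to thirty times the concentration found above. Mass resolution cannot separate tissues that were mixed in the mortar.

Make that lowest segment your main sample, with three rinses and ten pieces per pool.

Because you also want upper pieces, first feed three replicate sets, rinse them, and measure labeled and unlabeled Phe and p-coumarate in successive 2 cm lengths. Include stems that were only dipped briefly and rinsed. If those carry much label, improve the washing and repeat.

Standards suited to the base may miss the upper concentrations. Where you see a steep drop, a first thing to try is centering the upper standards at one-twentieth of the basal level. Try 0.2–100 nmol/g fresh weight for labeled Phe and 0.02–10 nmol/g for labeled p-coumarate, adjusting if samples fall outside. Put basal and upper extracts in the queue as separate samples with their own calibrations.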